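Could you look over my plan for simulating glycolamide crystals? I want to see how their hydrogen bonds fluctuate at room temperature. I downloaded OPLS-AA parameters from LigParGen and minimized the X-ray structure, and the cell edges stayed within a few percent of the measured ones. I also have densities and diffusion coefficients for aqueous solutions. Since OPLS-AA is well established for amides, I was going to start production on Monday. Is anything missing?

First find out whether your crystal survives at 300 K. LigParGen computes charges for each molecule, while tabulated OPLS-AA assigns them by atom type, so you effectively have a different force field. For urea, its much stronger charges appear to turn the crystal into a dense amorphous solid, even though the minimized cell and cohesive energy look acceptable. That evidence covers one compound, and glycolamide may be fine.

1. Compare your oxygen, nitrogen and polar hydrogen charges with the tabulated ones. Much larger differences between hydrogen-bonding atoms are a warning.
2. Run both models for at least 10 ns at 300 K and 1 bar, using about 5 × 5 × 5 cells and scaling each axis independently.
3. Watch the packing. Disordered molecules that neither move nor rotate mean the model has failed, whatever its energy.
4. Repeat at higher temperatures, and from another polymorph if available, to expose trapping.
5. Simulate dilute through supersaturated solutions with one water model. High density with slow diffusion suggests overbinding.

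Start production with a model that keeps the X-ray packing and matches your solution data.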